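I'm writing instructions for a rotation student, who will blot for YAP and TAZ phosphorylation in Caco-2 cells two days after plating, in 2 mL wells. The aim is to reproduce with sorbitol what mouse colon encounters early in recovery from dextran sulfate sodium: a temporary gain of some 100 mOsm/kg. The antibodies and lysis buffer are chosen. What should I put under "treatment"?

Whenever a bench stimulus substitutes for a physiological one, start from the physiological magnitude. It is tempting to regard a bigger dose as the same experiment with a clearer answer, but competing pathways have different thresholds, and crossing one can turn the answer around.

A student who looks up osmotic stress will find 0.2 to 0.5 M sorbitol, two to five times your gain. They will probably see YAP phosphorylation climb and decide that conditions in the recovering colon suppress YAP. At the tissue's own level, about 0.1 M, phosphorylation of YAP and TAZ can instead decline, with target genes induced. This depends on the kinase OXSR1, while NLK, familiar from high-dose work, appears dispensable.

I would write: "Prepare 1 M sorbitol in medium. Add 222 µL per well, or 222 µL of medium for controls, and lyse 20 minutes later. Normalize to total YAP or TAZ, and assay CTGF and CYR61 RNA from duplicate wells. Other labs' experience is mixed, so begin by testing our cells at 0, 0.05, 0.1, 0.2 and 0.4 M, holding time and density constant. Do not increase the working dose to improve a weak result."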